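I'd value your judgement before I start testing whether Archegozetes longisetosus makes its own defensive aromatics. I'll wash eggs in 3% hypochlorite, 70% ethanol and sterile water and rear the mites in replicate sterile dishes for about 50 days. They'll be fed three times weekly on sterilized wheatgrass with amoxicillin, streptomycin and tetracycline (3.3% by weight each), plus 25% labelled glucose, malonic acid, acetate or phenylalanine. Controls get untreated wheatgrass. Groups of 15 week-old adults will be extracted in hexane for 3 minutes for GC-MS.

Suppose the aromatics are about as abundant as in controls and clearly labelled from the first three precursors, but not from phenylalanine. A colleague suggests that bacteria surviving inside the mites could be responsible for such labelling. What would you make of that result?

I start from what the GC-MS sees: heavier versions of particular compounds at their own retention times. A brief hexane wash collects gland secretion and surface lipids, and labelled glucose or acids stuck to the cuticle can't mimic that signal. Something has built the aromatics from the precursors. If the mites simply collected them ready-made from wheatgrass, I'd expect unlabelled rings.

Could that something be bacteria? Washing eggs wouldn't remove a symbiont carried inside them, and antibiotics needn't kill every cell. But these mites spend their whole development on sterilized food containing about 10% antibiotics, attacking both wall synthesis and translation, and tetracycline reaches inside host cells. If bacteria were the producers, I'd expect the aromatics to fall sharply. For your colleague to be right, the producer would have to withstand all three drugs, or a small remnant would have to sustain normal output. Neither seems likely. Nor could an inherited store hide a loss of production, since an egg is small and its contents would be unlabelled.

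I also wonder whether phenylalanine could be a false negative. Provided its ring carries the label, losing the side chain wouldn't erase the signal. At 25% of the diet, a readily absorbed amino acid is unlikely to be diluted beyond detection. Its failure also fits the positive results, because glucose, acetate and malonate all feed the acetyl and malonyl units from which polyketide rings are made.

I would read this as good evidence that the mites make their aromatics de novo, most likely by a polyketide-type route. The undiminished amount together with the labelling is what makes bacteria an unlikely explanation. Measuring bacterial load by 16S qPCR in treated and control mites would document the depletion for your colleague, and identifying the enzyme would be a later project, but I'd go ahead as planned.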